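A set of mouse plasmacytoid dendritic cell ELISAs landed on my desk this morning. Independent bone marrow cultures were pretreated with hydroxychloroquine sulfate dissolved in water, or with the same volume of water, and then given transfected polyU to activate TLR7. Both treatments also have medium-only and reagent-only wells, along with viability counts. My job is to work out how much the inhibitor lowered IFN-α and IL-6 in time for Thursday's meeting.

The usual approach is to divide the inhibitor response by the control response, and its weakness is that an active control shifts the answer. I would worry about that with IRS661, whose customary 15-mer control can itself stimulate mouse pDCs, especially their IL-6 output. In that case I would want an equimolar scramble, tested against vehicle on both cytokines with and without agonist.

But this inhibitor is hydroxychloroquine, and the reference wells received water. There is no control oligo to inflate the denominator and no phosphorothioate backbone to match. The ordinary vehicle comparison is right, and I have nothing new to order.

I will make my routine check of viability and background, then subtract the unstimulated vehicle baseline from the stimulated readings. For each culture, inhibition is 1 − (drug response / water response). I will summarize the two cytokines separately, with confidence intervals across cultures. Since hydroxychloroquine is not selective for TLR7, my slide will describe the result as inhibition of the polyU response.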